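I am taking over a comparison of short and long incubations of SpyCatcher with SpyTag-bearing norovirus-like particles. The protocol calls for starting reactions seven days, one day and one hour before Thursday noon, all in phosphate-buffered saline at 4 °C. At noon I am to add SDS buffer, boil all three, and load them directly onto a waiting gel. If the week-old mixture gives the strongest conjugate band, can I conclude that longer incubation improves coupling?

The week-old tube makes me pause, because I know of a situation in which waiting gives a misleading gain. When SpyCatcher and these particles are stored for a long time after being boiled in SDS, their apparent coupling goes up, or so bench experience shows in the absence of published measurements. The gel then includes conjugate that was made after the reaction was meant to have ended.

What matters is where the waiting falls in my protocol. All seven days come before denaturation, in the reaction buffer, and that incubation is the very thing I have been asked to study. Any bond formed during it belongs in the result. After boiling, all three samples go straight into the wells, so none has a period of denatured storage in which to gain conjugate.

I will follow the protocol as written on Thursday and calculate conjugate signal over coupled plus uncoupled capsid signal for each lane. If the seven-day sample has the highest fraction, I will report that the longer incubation gave more coupling.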